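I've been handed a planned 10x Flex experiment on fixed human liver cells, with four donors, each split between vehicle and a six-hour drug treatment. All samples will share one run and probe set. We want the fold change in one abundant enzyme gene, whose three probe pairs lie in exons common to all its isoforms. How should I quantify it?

Batch effects would be my first worry, but everything runs together.

I am adding up detectors of different sequences, and those can have very unequal yields. Flex probes within a gene can differ over a hundredfold. When different genes are ranked, that can push one with weak probes too low, which is why people inspect probe means and consider filtering.

To distort my answer, though, recovery would have to differ between the things compared. I'm comparing one gene with itself, through identical probes, so constant efficiencies largely cancel. Even if one probe supplies nearly everything, it does so on both sides. I'll keep the default integer sums, aggregate cells by donor and treatment, and estimate the fold change with the usual normalised, paired count model.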